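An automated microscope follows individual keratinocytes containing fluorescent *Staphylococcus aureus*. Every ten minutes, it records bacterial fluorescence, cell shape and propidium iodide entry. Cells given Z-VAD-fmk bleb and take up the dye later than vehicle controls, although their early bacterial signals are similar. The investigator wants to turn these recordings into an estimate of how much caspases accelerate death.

Dye entry records rupture, whatever caused it. Write its rate as h = b + s, where s depends on the bacterial protease staphopain A and b covers everything else. Z-VAD-fmk inhibits this protease as well as caspases. If direct inhibition removes a fraction q of s, protection is

P = 1 − h(drug)/h(vehicle) = qs/(b + s).

Protection can therefore appear without any caspase contribution. Because s can dominate early, P could be large, although q inside cells is unknown. Neither other readout helps, since staphopain causes blebbing and is unnecessary for early bacterial growth.

To remove s, image a staphopain A mutant beside wild-type and complemented strains, continuing until mutant-infected cells rupture. Estimate h as ruptures per intact cell-hour within matched intervals, subtracting uninfected rates. Persisting protection implies another target. Vanishing protection fits direct inhibition or downstream caspases, so test caspase knockouts and whether activation precedes dye entry. Finally, titrate the drug across your dose against purified enzyme, using a fluorogenic substrate with vehicle, no-enzyme and E-64 controls.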